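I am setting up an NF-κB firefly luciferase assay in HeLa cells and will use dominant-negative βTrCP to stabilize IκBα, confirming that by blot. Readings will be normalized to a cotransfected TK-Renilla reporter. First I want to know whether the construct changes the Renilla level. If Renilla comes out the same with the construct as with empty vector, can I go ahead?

A hasty comparison could mistake a difference in DNA load or cell number for an effect on Renilla, or hide a real shift in noisy wells. With those controlled, yes, an unchanged signal is enough.

Negative results with this construct do cause trouble when people use them to exclude βTrCP. In Vpu experiments it can rescue a control substrate and miss another effect that requires the ligase. A claim of independence would therefore call for MLN4924 and dominant-negative Cullin1, followed by double knockout and separate paralog add-backs if either rescued.

You are asking only whether the construct itself moves your normalizer. No ligase is being excluded, and your comparison measures exactly what you need.

1. Decide beforehand how large a Renilla shift you could tolerate, given the firefly change you hope to detect.
2. Seed equal numbers of cells and transfect both reporters with either the construct or its empty vector. Use the dose planned for the real assay and keep total DNA constant.
3. Include unstimulated and stimulated wells for each plasmid, with your intended stimulus and harvest time. Add untransfected wells for background.
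4. Run replicate wells in about three independent transfections, and check that cell density and health are comparable.
5. Blot parallel wells for IκBα shortly after stimulation, when it would normally be degraded, to confirm that this dose does its job.
6. Read Renilla within the instrument's linear range and subtract background. Compare the Renilla values themselves, since the firefly-to-Renilla ratio is expected to change.
7. Calculate the construct-to-vector ratio for each transfection and condition, and check that the average and its confidence interval fall within your tolerance.

If they do, keep TK-Renilla as your normalizer and start the NF-κB experiment.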